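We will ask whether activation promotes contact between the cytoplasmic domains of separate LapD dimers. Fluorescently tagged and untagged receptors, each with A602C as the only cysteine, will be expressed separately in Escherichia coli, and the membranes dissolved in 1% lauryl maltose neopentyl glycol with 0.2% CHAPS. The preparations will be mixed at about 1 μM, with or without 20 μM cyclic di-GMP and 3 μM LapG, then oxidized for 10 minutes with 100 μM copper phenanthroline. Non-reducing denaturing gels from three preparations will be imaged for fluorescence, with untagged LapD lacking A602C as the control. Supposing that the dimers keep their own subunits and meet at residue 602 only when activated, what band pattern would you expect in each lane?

A denaturing gel separates subunits unless a disulfide joins them, and fluorescence reveals only species containing a tagged chain. Each chain has one cysteine, so it can join only one other, and even a large assembly will yield covalent pairs with no ladder. Taking LapD as roughly 70 kDa and assuming a GFP-sized tag, the visible species would be tagged monomer near 100 kDa, a tagged–untagged pair near 170 kDa and a tagged–tagged pair near 200 kDa. Samples should be left unboiled if the tag is a fluorescent protein.

The mixed pair is the informative one. The receptors were expressed separately and keep their subunits, so it can arise only between different dimers. With equal amounts and random association, tagged–tagged, mixed and untagged–untagged pairs form at about 1:2:1. The first carries two fluorophores and the last none, so the two visible bands should be similarly bright.

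Could the oxidant simply trap chance collisions? At about 1 μM for 10 minutes, these should contribute little compared with cysteines held together in a complex. The unactivated lane also has the same receptor concentration and oxidant, so collisions would not explain an activation-dependent band.

Without cyclic di-GMP and LapG, the mixture of the two A602C receptors should therefore show essentially only tagged monomer. With both activators, it should show a weaker monomer band and two slower bands, the mixed pair and the tagged–tagged pair just above it. The control containing untagged LapD without A602C should show only monomer when unactivated. When activated, it should show monomer plus the tagged–tagged band, because tagged dimers can still meet each other, but no mixed band. The mixed band, appearing only with activation and with cysteine on both receptors, is the evidence for contact between separate dimers.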